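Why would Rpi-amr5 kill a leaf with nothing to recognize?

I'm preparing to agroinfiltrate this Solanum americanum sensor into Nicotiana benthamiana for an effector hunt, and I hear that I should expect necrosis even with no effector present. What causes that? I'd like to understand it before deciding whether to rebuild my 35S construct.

It activates the plant's own NRC helpers. The necrosis vanishes in nrc2/3/4 knockouts and comes back with N. benthamiana NRC2, whereas with S. americanum NRC2 the tissue stays healthy until a recognized effector arrives. Sensor-helper mismatch is the probable explanation, though the donor NRC2 might just be less sensitive or less abundant.

Rebuilding may not help, as the sensor also kills under the SaNRC4a promoter. Keep your construct and co-deliver it with 35S-driven S. americanum NRC2 and each effector into the knockout at OD600 0.2. Leave negatives undecided, and follow up effector-dependent death at three days.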